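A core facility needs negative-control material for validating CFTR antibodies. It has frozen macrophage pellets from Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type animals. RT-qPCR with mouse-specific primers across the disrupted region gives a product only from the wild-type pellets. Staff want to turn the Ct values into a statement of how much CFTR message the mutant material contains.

Start with the possible sources. Total message is M + H, where M comes from the mouse gene and H from the human transgene. Mouse-specific primers measure only M, so a blank reaction leaves H unknown. Assuming H is zero fails here, because the intestinal rescue transgene is also expressed in macrophages.

To capture H, amplify DNase-treated RNA with primers recognizing both species. Include wild-type macrophages, CFTR-positive human epithelium, and controls lacking reverse transcriptase.

Because product approximately doubles each cycle, starting abundance is proportional to 2^(−Ct). Correcting for input gives ΔCt = Ct(CFTR) − Ct(reference). Comparing genotypes gives ΔΔCt = ΔCt(mutant) − ΔCt(wild type). Relative abundance is therefore 2^(−ΔΔCt), provided both species amplify with similar efficiency.

For marrow-derived macrophages of this strain, expect a value on the order of one. With the mouse assay blank, that points to H, and sequencing the product excludes residual mouse transcript.

These pellets could therefore make a good antibody look nonspecific. Prepare the negative control from transgene-free null mice, and verify it for both species.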